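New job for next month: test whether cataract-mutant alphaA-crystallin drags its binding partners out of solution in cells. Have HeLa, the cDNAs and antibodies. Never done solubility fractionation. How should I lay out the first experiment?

Compare empty vector, wild type and mutant, blotting soluble and insoluble fractions for alphaA and its partners.

- Transfect 6-wells with each, with and without partner cDNA, keeping total DNA at 2 µg.
- At 48 hours, lyse in 200 µl of 1% NP-40 buffer with protease inhibitors for 30 minutes on ice. Sonicate briefly and save some as the total.
- Spin at 16,000 g for 15 minutes at 4 °C. Keep the supernatant, wash the pellet, then sonicate it in SDS buffer.
- Load equal cell equivalents, checking that GAPDH stays soluble.

Look for more partner in the pellet with mutant than wild type at similar expression, across three transfections. If wild type pellets heavily, use less DNA. Try the same if a partner pellets with empty vector, since its own insolubility can mask or mimic recruitment. Follow up with co-staining, since pelleting together doesn't prove shared aggregates.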